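Four hours after mice receive lipopolysaccharide (LPS), CD201 (EPCR) expression falls markedly within the conventional bone marrow hematopoietic stem cell (HSC) gate, while the number of cells in that gate stays stable. Because inflammation can induce Sca-1 on progenitors, CD201 can look like the safer marker. However, adding it to your gate produces an apparent depletion that the conventional count does not show, and substituting it for Sca-1 may do the same.

The likely cause is that the same HSCs turn down CD201. It remains possible that some CD201⁺ HSCs leave while CD201⁻ progenitors gain Sca-1 and enter the gate, in which case a stable total would hide contamination or real loss.

At four hours, count HSCs as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ in both treated and vehicle groups. Within that gate, report CD201⁺ percentage, CD201⁺ count and CD201 intensity separately. This keeps both the gated total and the CD201 change visible, whatever the cause. The recommendation does not rest on a direct comparison of gate accuracy, and claims about functional HSC numbers require transplantation.

Stable totals are established for young adult wild-type C57BL/6 mice four hours after 35 μg of intraperitoneal LPS, so do not assume them elsewhere. CD201⁺ cells recover by 24 hours after that dose. CD201 is also reduced four hours after G-CSF treatment and 24 hours after Candida infection.

For other stimuli, doses, times or mice, stain Sca-1 and CD201 together in marrow from at least four animals per group. Compare treated-to-vehicle count ratios using the conventional gate, that gate plus CD201, and CD201 replacing Sca-1. If the ratios differ, report each, and test by transplantation any conclusion that depends on the gate. If they agree, keep your usual gate for phenotypic counts, although shifts in shared markers could still bias all three. This check shows whether gating changes your result, but not which gate is right.

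Gating on CD201 remains right for enriching engrafting HSCs from unchallenged mice, including before stimulation in culture, although it favours lymphoid-biased HSCs and discards myeloid-biased ones. Four hours after LPS in vivo, count with the conventional gate, report CD201 separately, and do not claim HSC loss from CD201 alone.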